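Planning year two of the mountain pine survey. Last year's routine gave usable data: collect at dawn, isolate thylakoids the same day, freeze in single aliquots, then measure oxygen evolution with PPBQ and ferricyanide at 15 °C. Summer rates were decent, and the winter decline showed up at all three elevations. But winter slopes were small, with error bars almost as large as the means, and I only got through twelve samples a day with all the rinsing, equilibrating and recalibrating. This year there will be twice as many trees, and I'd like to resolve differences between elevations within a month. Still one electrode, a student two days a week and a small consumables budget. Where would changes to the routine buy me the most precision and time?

First, try purging your assays with nitrogen. Pine thylakoids can consume oxygen in the light despite your acceptors, especially after cold, shrinking winter slopes and exaggerating the decline. Dark subtraction can't correct this. Bubble to zero oxygen, add thylakoids in darkness, bubble back to zero (about 10 seconds), seal and illuminate promptly. Your species may differ, so compare matched aliquots in air. If purging raises rates, use it year-round and treat last year's as underestimates.

To save time, move the full survey to fluorescence and keep the electrode for a subset. Borrow a fluorimeter and have the student measure Fv/Fm on every tree after 30 minutes of dark adaptation. It tracks winter downregulation well, though it doesn't replace oxygen rates. Failing that, DCPIP reduction at 600 nm is cheap and quick.

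For the electrode, I'd also make these changes:

- If winter slopes stay small, try two to three times more chlorophyll, checking that rates stay proportional and light saturating.
- Subtract a dark slope from every run and fit a fixed early window, before evolved oxygen feeds uptake.
- Keep buffer in the 15 °C bath, empty the chamber by aspirator and calibrate once daily, with air checks at midday and finish.
- Run a pooled frozen reference each day and mix elevations within sessions, so day effects can't mimic altitude.
- Follow the same tagged trees and crown aspect, sampling all elevations on one morning if possible, since recent frost shifts rates.

Before the season, run six of last winter's preps in duplicate, both purged and in air, if any remain. If duplicates disagree, prioritise stronger signals. If trees differ more, run more trees once each. Should time still be short, make four independent pools of trees per elevation, giving twelve runs per collection at the cost of individual tree data.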